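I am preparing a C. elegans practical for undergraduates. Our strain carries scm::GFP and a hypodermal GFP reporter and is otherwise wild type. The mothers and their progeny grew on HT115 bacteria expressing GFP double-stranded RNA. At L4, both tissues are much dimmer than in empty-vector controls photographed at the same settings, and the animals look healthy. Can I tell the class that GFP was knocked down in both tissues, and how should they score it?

Yes, that is the right reading. Expecting both tissues to respond can mislead you when the RNA is made inside just one of them. In particular, an intron-spaced hairpin under a dpy-7 promoter, apparently dpy-7syn1, can silence the hypodermis with no visible change in the seam. Labs have mixed experience with spread from transgenes, so you would check such a line with reporters in each tissue.

Your worms ate their double-stranded RNA. Ingested RNA is taken up through the intestine and distributed around the body, and both the hypodermis and the seam respond in animals with normal transport. Dimming in both is the expected outcome.

Run the practical as an ordinary feeding experiment. Give the students stage-matched L4 animals from GFP and empty-vector plates. Have them choose an unsaturated exposure for each tissue on the controls and use it for the treated worms. They should classify each tissue in each animal as absent, reduced or unchanged, since the strength of silencing varies, and then compare the tallies between plates. Your present strain and controls are sufficient.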